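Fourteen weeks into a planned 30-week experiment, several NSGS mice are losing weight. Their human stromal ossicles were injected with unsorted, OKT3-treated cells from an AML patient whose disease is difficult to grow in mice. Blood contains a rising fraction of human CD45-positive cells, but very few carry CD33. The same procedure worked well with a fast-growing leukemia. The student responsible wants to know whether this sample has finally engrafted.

1. How can these readings arise?

Unsorted samples contain T cells, which also carry CD45. After injection into an ossicle, they can survive brief OKT3 treatment, multiply and cause graft-versus-host disease before AML establishes. Stain for CD3 alongside CD33, CD34 and CD14. Human CD3-positive cells at 1% or more indicate T-cell expansion. Apply humane endpoints promptly and examine the ossicles for leukemia.

2. Why was the earlier success misleading?

Vigorous AML appears to suppress or outcompete residual T cells. It can therefore conceal inadequate T-cell control that becomes obvious with a weak sample.

3. What should change in the next attempt?

Switch to intravenous injection, where OKT3 is more dependable and leukemia still populates ossicles about as well, without irradiation. Expose leukocytes to 1 µg OKT3 per million cells for 15–30 minutes. Inject 0.4–1.0 million, unwashed, into mice with ossicles aged 4–8 weeks. Because the evidence is sparse and laboratories disagree, check the benefit with this sample through monthly T-cell measurements and separate analysis of each ossicle at harvest.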